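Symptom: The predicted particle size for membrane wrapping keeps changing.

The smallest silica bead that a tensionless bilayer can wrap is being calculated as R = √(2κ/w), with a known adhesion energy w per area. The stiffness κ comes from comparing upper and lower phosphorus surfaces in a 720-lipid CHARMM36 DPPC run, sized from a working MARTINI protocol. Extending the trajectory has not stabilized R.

Likely cause: The box is too narrow. CHARMM36 leaflets decouple near qd = 0.82 nm⁻¹, roughly 25% below MARTINI, leaving only two wavevector magnitudes under the 0.9qd cutoff. Extra time adds none.

Remedy: Rebuild with at least 1,800 lipids (side L ≈ 24 nm), and budget a microsecond or more. Fit the cross-spectrum C of the two surfaces to L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], floating qd alongside κ and the tilt modulus κθ. Recalculate R once at least four magnitudes survive the updated cutoff and κ is stable.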